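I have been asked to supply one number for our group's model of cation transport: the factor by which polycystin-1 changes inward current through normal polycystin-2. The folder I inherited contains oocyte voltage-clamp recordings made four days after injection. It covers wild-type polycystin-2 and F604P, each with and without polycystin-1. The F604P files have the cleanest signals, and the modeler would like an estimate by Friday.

Folders like this arise when people record on the usual schedule, find wild type silent, and lean on the mutant. Yet wild type alone can give current on day 7 from 90 ng of mRNA, a dose that shows nothing at days 3–5.

My day 4 wild-type ratio would therefore divide by noise. The F604P ratio could have the wrong direction, since polycystin-1 with an immunoglobulin kappa signal peptide lowers that mutant's inward current but roughly doubles wild-type current. Friday will have to slip.

I will inject 90 ng of wild type, with and without that polycystin-1 construct, and clamp a week later in buffered 100 mM NaCl lacking added calcium. At −100 mV, my factor is (I_both − I_water)/(I_PC2 − I_water), with all groups matched for batch and age. I will trust the denominator only if 1:1 co-injection of dominant-negative D643K suppresses it.

The timing has just one laboratory behind it, so I will sample day 5 too. I must also warn the modeler that an overexpression ratio may not hold in cilia.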